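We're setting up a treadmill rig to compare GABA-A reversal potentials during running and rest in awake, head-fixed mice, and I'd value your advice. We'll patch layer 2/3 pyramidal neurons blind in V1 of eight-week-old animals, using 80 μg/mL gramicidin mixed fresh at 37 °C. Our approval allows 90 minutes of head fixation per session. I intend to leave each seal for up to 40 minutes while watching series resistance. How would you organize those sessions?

I would allow each seal 10 minutes to get under 100 MΩ. Two failures at 40 minutes apiece would consume nearly your whole session.

With your mix, successful patches in urethane-anesthetized mice come down to about 50 MΩ within 10 minutes, and experience there suggests that ones remaining over 100 MΩ don't recover. The recording method also works in awake mice, so expect similar timing and confirm it from your own log.

Mix immediately before recording, vortex for 40 seconds, sonicate for 20, and back-fill. Count from the gigaseal, and start the running comparison when resistance holds steady under 100 MΩ. A cell that crosses in time may take longer to settle. Intact awake cells reverse near −60 mV, while rupture produces a sudden, enduring shift toward 0 mV. If most seals won't perforate, make new solution.

Whether some slow patches would mature if they were kept is unsettled, so I can't promise a higher yield. Still, plan on withdrawing and trying a fresh pipette whenever a seal misses the 10-minute mark.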